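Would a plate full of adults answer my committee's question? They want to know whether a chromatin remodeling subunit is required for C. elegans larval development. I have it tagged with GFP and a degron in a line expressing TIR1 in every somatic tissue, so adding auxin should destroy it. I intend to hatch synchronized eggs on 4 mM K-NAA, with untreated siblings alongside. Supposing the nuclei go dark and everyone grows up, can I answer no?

Not yet, because the outcome can depend on which auxin you use. With somatic TIR1, larvae depleted of the nuclear receptor NHR-25 escape arrest on 4 mM K-NAA, whereas most arrest on 4 mM IAA. Dark nuclei don't settle it either, since at 1 mM K-NAA clears NHR-25 from the skin's seam cells at least as quickly as IAA does. Neither auxin wins for every target.

Spread your eggs over four treatments: 4 mM K-NAA, plain medium, 4 mM IAA from a 400 mM stock in ethanol, and 1% ethanol. Do likewise with the untagged TIR1 parent. Track 100 or more worms per treatment for four days, noting arrest, stage and adult gonads. If the auxins disagree, repeat with fresh plates and report both outcomes.

The poster replied, "If my subunit matters, is one of the two bound to show it?"

No, both could miss it. If both plates look normal, image the same stage at the same dose after at least two hours. Leftover GFP makes the result inconclusive, and even invisible amounts of protein could be enough. In that event, test a null allele before telling your committee no.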